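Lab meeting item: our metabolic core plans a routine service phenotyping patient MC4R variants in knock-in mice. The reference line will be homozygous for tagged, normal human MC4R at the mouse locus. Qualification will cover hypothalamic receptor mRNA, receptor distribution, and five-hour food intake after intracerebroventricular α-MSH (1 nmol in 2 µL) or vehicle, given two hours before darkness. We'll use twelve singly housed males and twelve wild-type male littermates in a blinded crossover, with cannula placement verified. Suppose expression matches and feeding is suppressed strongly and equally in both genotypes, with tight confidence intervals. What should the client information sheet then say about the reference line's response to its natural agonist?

Let's start at the syringe, where 1 nmol in 2 µL is 0.5 mM α-MSH. Verified cannulas put it in the ventricle, and the blinded vehicle crossover accounts for handling and injection effects. Mixed into roughly 40 µL of cerebrospinal fluid, it would be about 25 µM, against a receptor that responds in the nanomolar range. Clearance, peptidases and diffusion will remove much of it, but even a hundredfold loss leaves about 250 nM. We don't know the actual tissue concentration, but we could easily be near the top of the dose-response curve.

Some peptide will reach MC3R too. However, acute melanocortin suppression of feeding depends mainly on MC4R, so a strong response matching wild type is good evidence that the human receptor works. Matching mRNA and distribution also argue against a gross expression defect.

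What we lose at that dose is information about sensitivity. If the tag or the human sequence made the receptor several times less responsive in mouse neurons, both genotypes could still reach the same maximal suppression. Tight confidence intervals would only establish that plateau precisely. Peptide released by the animal's own POMC neurons acts in a range where partial losses matter, as the obesity caused by losing one MC4R copy shows. Clients told that the reference responds normally could therefore be judging their variants against an already impaired baseline. Claiming equal sensitivity would require a dose-response comparison that includes submaximal doses.

We have no evidence that the line is impaired, but an unqualified claim of a normal response risks concealing just the kind of partial defect clients want to measure. We would write: "In males, a single high pharmacological dose of α-MSH (1 nmol intracerebroventricularly) suppressed five-hour food intake comparably to wild-type littermates. Sensitivity to lower doses and to endogenously released melanocortins has not been established."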